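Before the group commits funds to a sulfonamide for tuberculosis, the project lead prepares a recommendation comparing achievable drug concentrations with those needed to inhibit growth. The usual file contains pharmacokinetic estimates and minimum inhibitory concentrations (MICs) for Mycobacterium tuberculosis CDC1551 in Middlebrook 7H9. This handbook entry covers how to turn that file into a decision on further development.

A sulfonamide MIC for a MetH-defective strain such as CDC1551 depends heavily on vitamin B12. The vitamin represses MetE, the remaining enzyme for recycling methylfolate, and apparently traps the folate supply. Host cells seem to provide B12, whereas 7H9 provides none.

1. Obtain MICs without B12, with B12, and with B12 plus 1 mM L-methionine, because the filed value may overstate the required exposure tenfold or more. Titrate light-protected cyanocobalamin from 1 µM until the MIC plateaus.

2. Test a MetH-intact strain identically, because sensitized CDC1551 alone would flatter the candidate.

3. Require drug-free growth in every condition, because B12 itself can cause methionine starvation. Sensitization despite added methionine argues against that explanation.

4. Divide each B12-free MIC by its B12 counterpart to show which strains are affected. Compare achievable concentrations with each strain's B12 MIC separately.

5. Confirm both genotypes by colony counts at 0 and 72 hours in serum-fed macrophages, treated and untreated, because supporting evidence is narrow and preclinical. Recommend broad development only if the intact strain also responds.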